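Twenty minutes in buffered saline can kill yeast mutants that make no trehalose, a protective sugar. Osmotic shock is the probable reason. Since saline is the routine diluent before plating, colony counts can understate how many cells were alive in the flask.

Primary vascular cells also mislead, often expressing introduced genes feebly. The plasmid probably trips an innate immune alarm that dampens its own expression. In both cases, a supposedly neutral step reduces the quantity being measured.

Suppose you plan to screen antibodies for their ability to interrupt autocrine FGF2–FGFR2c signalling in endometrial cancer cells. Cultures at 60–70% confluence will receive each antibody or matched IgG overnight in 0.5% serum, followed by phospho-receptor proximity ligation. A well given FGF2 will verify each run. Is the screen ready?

The supposedly neutral step here is low serum. Starvation can depress basal phosphorylation, probably by curtailing the cells' FGF2 supply. Good antibodies would then look no better than IgG, while the verification well, supplied from outside, would pass. Reports conflict across cell types, with some FGF loops needing no serum, so check your line first.

1. Run a 16-hour pilot in fresh 10% serum, with 0.5% in parallel.
2. In each, measure basal signal with and without 30 minutes of 300 nM infigratinib, an FGFR inhibitor.
3. Stain both arms for FGF2, using wells without added ligand.
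4. Once inhibitor-sensitive signal is confirmed, screen in 10% serum, switching to 0.5% only if both ligand and signal persist there.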